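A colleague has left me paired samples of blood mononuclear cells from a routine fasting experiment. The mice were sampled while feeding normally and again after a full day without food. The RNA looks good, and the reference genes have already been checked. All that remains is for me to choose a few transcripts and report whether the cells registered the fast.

These cells come from mice, which changes my choice of controls. The PPARα targets used in human blood cells would mislead me at 24 hours, with Cpt1a and Slc25a20 not clearly rising and Plin2 actually falling. I will look for SREBP-1 pathway repression instead, measuring Srebf1, Insig1 and Scd1 by qPCR. For each gene, normalized fasted expression divided by fed expression should be below one across the animals. Reports from different labs disagree, so I will first check this in a few mice whose fast is independently confirmed.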